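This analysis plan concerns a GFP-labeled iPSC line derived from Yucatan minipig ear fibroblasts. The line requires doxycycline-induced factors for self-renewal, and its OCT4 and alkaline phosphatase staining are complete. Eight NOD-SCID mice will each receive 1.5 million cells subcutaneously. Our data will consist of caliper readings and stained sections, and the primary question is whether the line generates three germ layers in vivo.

Tumor size will determine withdrawal. Mice will drink 2 mg/mL doxycycline until their grafts near 10 mm, probably around week seven, subject to humane endpoints. Collection will follow seven days later, or sooner if daily readings show a halved or 5 mm diameter. Positivity will require βIII-tubulin, smooth muscle actin and SOX17, each overlapping GFP.

We will avoid early, prolonged withdrawal because engrafted cells can remain transgene-dependent, and most tumor volume may disappear within a week. Since support for these intervals is thin, we will plot each graft's regression to check them.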